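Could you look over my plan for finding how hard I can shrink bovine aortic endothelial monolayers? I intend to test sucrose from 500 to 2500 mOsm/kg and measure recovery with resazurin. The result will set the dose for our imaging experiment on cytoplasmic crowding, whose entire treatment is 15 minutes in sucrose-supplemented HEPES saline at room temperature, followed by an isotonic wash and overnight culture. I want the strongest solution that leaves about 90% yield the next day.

Your sucrose series is the right experiment. A matched NaCl series becomes necessary when a result from one solute will serve as a general volume limit, as in designing cryoprotectant loading. Sucrose can be more damaging than salt to attached endothelium at equal nominal osmolality. Reports on that are mixed, so you would check it in your cells before making such a transfer. Here, the treatment you will use is the sucrose exposure itself. Any harm peculiar to sucrose belongs in your answer, and a salt curve would not change your dose.

1. Prepare solutions from 500 to 2500 mOsm/kg in steps of 500, using your imaging saline with calcium and magnesium. Sucrose at molality m adds approximately m(1 + 0.095m) Osm/kg. For a total of 1500 mOsm/kg, add about 375 g per kilogram of water.

2. Verify the solutions by osmometry, especially any diluted from stock, since concentrated sucrose contains much less water than its volume suggests.

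3. Take a baseline resazurin reading from replicate wells at each level, including isotonic controls.

4. Treat for 15 minutes at room temperature, on the surface you will use for imaging and with the same washing technique. Return the cells to isotonic buffer, culture for 24 hours, and repeat the reading.

5. Calculate each well's final-to-initial ratio and divide it by that of the identically washed controls. Look for bare patches too, since you need an intact layer.

6. Fit the yields to Y = A + (1 − A)/(1 + (ΔM/B)^C). Here ΔM is the excess over isotonic, A is the lower plateau, B is the midpoint of the decline, and C sets its steepness.

7. Select a dose somewhat below where the fit crosses 0.9, remembering to add isotonic osmolality back to ΔM. Confirm it in a complete imaging run, and report it as the tolerated sucrose dose under these conditions.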